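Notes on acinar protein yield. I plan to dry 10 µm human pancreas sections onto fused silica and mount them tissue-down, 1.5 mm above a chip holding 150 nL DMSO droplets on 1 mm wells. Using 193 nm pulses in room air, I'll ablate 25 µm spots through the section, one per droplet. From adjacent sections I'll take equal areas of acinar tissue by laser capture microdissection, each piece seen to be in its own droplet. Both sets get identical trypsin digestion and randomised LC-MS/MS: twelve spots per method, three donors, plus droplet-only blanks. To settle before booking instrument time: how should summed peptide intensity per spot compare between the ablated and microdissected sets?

A spot 25 µm across and 10 µm deep contains about 5 pL of tissue, or roughly 0.5 to 1 ng of protein. Both methods start with that amount, but only microdissection confirms its arrival. A clean ablation hole shows only that material has left.

The main risk is the air in between. Ablation produces largely vapour and fine particles, which air stops quickly. As rough estimates, a pulse of a few microjoules drives a plume a few tenths of a millimetre, and a 1 µm particle launched at 100 m/s coasts 0.3 mm or less. Even allowing for droplet height, the journey here exceeds 1 mm. Stalled particles settle at tens of micrometres per second or less, so slight air currents can carry them past a 1 mm target. An intact microdissected piece has far more inertia and falls readily.

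The silica transmits 193 nm light, so firing through it could build pressure behind the tissue and eject larger chunks. These would travel better, but are unlikely to deliver most of each spot reliably. Once the hole opens, the beam can also reach the DMSO, which absorbs strongly and could spatter or react. That, along with photolysis of the protein itself, could lower recovery further, though probably less than the transport loss.

The ablated spots should therefore give substantially lower and more variable summed intensity than the microdissected pieces, plausibly by severalfold or more, with some near blank level. The exact factor needs measurement. Before booking the full run, reduce the clearance above the droplet to about 0.2 mm without contact, shield it from draughts, and compare a few gaps against microdissection. Blanks should sit beside the target wells during ablation to reveal drifting material.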